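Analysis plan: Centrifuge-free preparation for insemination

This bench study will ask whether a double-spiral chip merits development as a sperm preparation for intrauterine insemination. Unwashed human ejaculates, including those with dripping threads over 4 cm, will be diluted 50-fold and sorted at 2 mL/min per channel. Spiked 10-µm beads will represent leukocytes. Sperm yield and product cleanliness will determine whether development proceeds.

Highly viscous samples will receive four passes, with the outer output reloaded and the inner discarded each time. One pass would recover sperm well but leave most beads among them. Separation returns after one or two passes, finishing slightly below that for low-viscosity semen. We will load 50 mL, checking that the roughly 3 mL remaining exceeds dead volume.

Because bead behavior doesn't establish leukocyte removal from unwashed semen, we will also count leukocytes. The development decision will rest on fourth-pass carryover and sperm recovery, each calculated as final number divided by number loaded.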